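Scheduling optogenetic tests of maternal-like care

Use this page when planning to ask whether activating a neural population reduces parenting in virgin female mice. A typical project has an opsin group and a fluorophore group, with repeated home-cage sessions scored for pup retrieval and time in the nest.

1. Allow no prior pup exposure, including baselines or screening. One unstimulated encounter can establish parenting that stimulation no longer overrides.
2. Run laser ON, OFF, ON at fixed intervals, so the first encounter is stimulated and the reference session follows it.
3. Treat controls identically, because practice improves care.
4. Test the group-by-session interaction, expecting the deficit mainly in the second ON session. The first may show little.
5. Pilot both orders for new circuits, since the limited evidence comes from perifornical urocortin-3 neurons alone.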